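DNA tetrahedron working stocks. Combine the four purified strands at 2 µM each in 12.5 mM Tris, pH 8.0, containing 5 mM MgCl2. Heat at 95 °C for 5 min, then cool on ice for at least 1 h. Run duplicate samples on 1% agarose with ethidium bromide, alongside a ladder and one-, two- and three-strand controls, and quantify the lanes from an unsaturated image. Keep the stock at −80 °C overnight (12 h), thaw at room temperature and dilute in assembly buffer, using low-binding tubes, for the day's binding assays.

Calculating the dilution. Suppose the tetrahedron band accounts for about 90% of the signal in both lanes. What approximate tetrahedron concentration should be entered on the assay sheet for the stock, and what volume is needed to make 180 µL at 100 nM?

Each tetrahedron contains one copy of each strand, so four strands at 2 µM each can give at most 2 µM of product. If 90% of the DNA is in that form, the concentration is about 1.8 µM. Magnesium will not run short: strands of roughly 60 bases contribute about 0.5 mM phosphate, against 5 mM magnesium.

One consideration is whether band intensity fairly represents DNA mass. Ethidium stains duplex DNA more brightly than single strands, and 1% agarose has limited resolution at this size. However, purified equimolar strands should leave little unpaired material, and the partial assemblies on the gel show where incomplete products run. Even a true yield of 80% would give about 89 nM in place of 100 nM, a small error for an approximate working concentration.

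Another is that the gel precedes freezing, so damage during storage would go uncounted. Freezing concentrates salts and shifts the pH of Tris, and repeated cycles can harm DNA assemblies. Here there is only one cycle, with 12 hours at a temperature where chemical degradation is negligible. The structure is small, and its duplex edges are stable well above room temperature in 5 mM magnesium. Tens of percent would have to dissociate or aggregate to alter the estimate materially, which is unlikely. Dilution in assembly buffer preserves those stabilizing conditions.

The stock should be entered as approximately 1.8 µM tetrahedron. The volume required is 180 µL × 100 nM ÷ 1,800 nM, which gives 10 µL of stock, mixed gently after thawing and added to 170 µL of assembly buffer.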